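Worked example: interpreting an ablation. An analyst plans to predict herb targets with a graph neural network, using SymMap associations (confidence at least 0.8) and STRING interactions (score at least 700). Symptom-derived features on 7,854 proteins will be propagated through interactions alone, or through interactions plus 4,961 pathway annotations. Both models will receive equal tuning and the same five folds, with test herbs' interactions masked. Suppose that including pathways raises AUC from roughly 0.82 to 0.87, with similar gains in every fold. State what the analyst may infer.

If this conclusion later proved wrong despite consistent folds, where would I look? Every fold shares the same databases, so cross-validation cannot see their gaps. Pathways might be compensating for unrecorded interactions, and the gain could shrink with a fuller network. Yet both models face the same gaps, and supplying missing information is a real benefit. Incompleteness limits how far the scores transfer, but it doesn't undermine this comparison.

The other unseen step would be leakage, with pathway annotations encoding the masked answers. That would require annotations derived from the herb-target labels themselves. Ordinary pathway memberships are curated independently of herbs, so leakage sufficient to explain 0.05 in every fold seems unlikely, although some gain may reflect better annotation of well-studied proteins.

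I would let the analyst infer that pathway annotations add useful predictive information beyond the interaction network, improving AUC for held-out herbs by about 0.05 with this model and these data. The result does not establish that herbs act through those pathways, or that the same performance would hold with sparser databases.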